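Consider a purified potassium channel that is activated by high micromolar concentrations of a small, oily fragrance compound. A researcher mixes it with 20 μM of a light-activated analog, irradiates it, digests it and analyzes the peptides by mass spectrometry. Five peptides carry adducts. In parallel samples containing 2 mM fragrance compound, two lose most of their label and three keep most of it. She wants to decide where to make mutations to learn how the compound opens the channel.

An adduct forms when a probe occupies a site and reacts there. Its yield is therefore roughly occupancy multiplied by a factor set by local chemistry.

Let P and L be the free probe and parent concentrations, with dissociation constants Kp and KL. Empty, probe-bound and parent-bound sites have relative weights of 1, P/Kp and L/KL. Probe occupancy is thus (P/Kp)/(1 + P/Kp + L/KL). Dividing by its value without parent gives the fraction of labeling remaining:

(1 + P/Kp)/(1 + P/Kp + L/KL).

Strong protection requires L/KL to greatly exceed 1 + P/Kp, which a 100-fold excess cannot guarantee. Supposing Kp = 2 μM and KL = 500 μM, a real site would keep 73% of its label here. A pocket holding both molecules might keep all of it. Protection therefore raises a site's priority, while its absence leaves the site unresolved.

The procedure follows from this model.

1. Only observed peptides are informative, so record every confident adduct and call uncovered regions untested.
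2. Estimate yield as labeled area/(labeled area + unlabeled area).
3. Occupancy saturates, so titrate across the probe's active range, say 3, 10, 30 and 100 μM. Favor early plateaus regardless of height. Straight lines suggest weak or nonspecific binding.
4. Lowering P helps the parent compete, so replicate competition at low probe and retry resistant sites at the lowest measurable concentration.
5. Among reproducible sites labeled at low concentrations, place protected ones first and unprotected ones second. Advance the latter when structures, simulations or function support them. Nonsaturating sites and those appearing only at high concentrations go last. Demote sites in domains unnecessary for activation.
6. The reactive group can land one or two helical turns (5–11 Å) from the parent's pocket, so dock both molecules in the open channel.
7. Mutate the lining, and measure baseline gating and activation. If some activation persists, return to the second tier.

How often real sites escape protection, and why, remains unestablished. Check that your ranking retains any independently known site.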